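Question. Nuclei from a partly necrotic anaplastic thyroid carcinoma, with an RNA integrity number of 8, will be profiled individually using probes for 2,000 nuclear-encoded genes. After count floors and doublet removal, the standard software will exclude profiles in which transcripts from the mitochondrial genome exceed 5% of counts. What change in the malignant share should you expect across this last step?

Model answer. Degraded RNA is the obvious concern in such a tumor, but the integrity number argues against it. More relevant is the rigid criterion, which could exclude an atypical but real group, much as checking only a tone's central frequency overlooks listeners whose brains follow a side frequency. In whole-transcriptome data from this cancer, dying tissue can push many malignant nuclei past 5%, calling for a limit near 50% with clustering and tissue checks.

That loss requires mitochondrial transcripts to be counted. This panel measures only nuclear-encoded genes, so every profile scores zero, whichever region it came from. The step will remove no nuclei and leave the malignant share unchanged, and the software can run at its default.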